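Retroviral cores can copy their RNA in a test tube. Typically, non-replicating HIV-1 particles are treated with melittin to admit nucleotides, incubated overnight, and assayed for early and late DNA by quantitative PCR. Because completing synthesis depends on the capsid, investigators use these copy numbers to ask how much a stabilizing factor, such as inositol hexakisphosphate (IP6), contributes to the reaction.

For this purpose, select the melittin concentration by the IP6 dependence it reveals. Yield alone is a poor guide. Below roughly 2.5 µg/mL at 50 nM capsid protein, late products may accumulate without added IP6, understating the requirement. Residual membrane may be supporting the core, although direct evidence is lacking and the threshold is only loosely established.

With particle input and buffer fixed, bracket a starting dose of 10 µg/mL using 1, 2.5, 5, 10 and 20 µg/mL. Run every dose with and without 40 µM IP6 for 16 hours at 37°C, including no-melittin and no-dNTP controls. Measure both products and calculate:

R = late copies with IP6 / late copies without IP6.

Treat R as a lower bound when its denominator is at the no-dNTP background. Work where R is high and level and the supplemented yield remains strong.

When unsupplemented late DNA persists, verify that it needs dNTPs, then increase melittin. Its selective loss indicates inadequate membrane disruption. Repeat the titration when the melittin lot or particle preparation changes.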